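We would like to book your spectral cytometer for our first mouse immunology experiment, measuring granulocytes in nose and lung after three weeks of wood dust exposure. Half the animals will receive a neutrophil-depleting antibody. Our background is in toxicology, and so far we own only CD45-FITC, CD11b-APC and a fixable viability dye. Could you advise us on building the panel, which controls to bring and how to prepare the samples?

We'd be glad to help, and suggest booking a pilot with two or three spare mice first. Keep your reagents and add Ly6G-BV421, Siglec-F-PE, Ly6C-BV711, CD11c-BV785 and CD64-PE-Cy7. Send us your viability dye's name before ordering so we can check compatibility. Among live CD45+ cells, neutrophils are CD11b+ Ly6G+ and Ly6C intermediate, eosinophils are Siglec-F+ Ly6G-negative with high side scatter and little CD11c, and alveolar macrophages are Siglec-F+ CD11c+ CD64+. Some nasal neutrophils also express Siglec-F and CD11c, so don't use either to exclude cells from that gate.

The main trap is that depleting antibody masks surface Ly6G, making surviving neutrophils look absent. Stain Ly6G after fixation and permeabilisation in all groups, or add intracellular S100A9, and cross-check against CD11b and Ly6C. Depletion also often fades after a week or so, so check blood weekly and consider a murinised antibody or depleting only in the final week.

Confirm depletion in each tissue too, reporting Siglec-F positive and negative neutrophils alongside totals at every harvest. In the nose, weeks of anti-Ly6G plus an anti-rat secondary may deplete the positive cells more consistently, which blood and pooled counts would miss. This may not hold for your model or regimen, so check each subset against exposed isotype controls.

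Bring single stains for every colour, using compensation beads for antibodies and a mixture of live and heat-killed cells for viability, all processed like your samples. We also need unstained nose and lung from both exposed and unexposed mice, because dust and macrophages change the autofluorescence. Add fluorescence-minus-one controls for Ly6G, Siglec-F and CD64. Include isotype-treated animals in both exposure groups, with about six to eight mice per group.

For preparation, perfuse with PBS, dissect the nasal mucosa and lungs consistently, and mince. Digest in 1 mg/ml collagenase D with 0.1 mg/ml DNase I for 30 to 45 minutes at 37°C. Filter at 70 µm, lyse red cells briefly and keep everything cold. Stain one to two million cells with viability dye in protein-free PBS, block with anti-CD16/32, then add titrated antibodies for 30 minutes in the dark. Fix for 15 to 20 minutes in 2% formaldehyde before intracellular staining.

Granulocytes die quickly, so stain on harvest day and acquire within 24 hours. Refilter and add counting beads just before running, since depletion distorts percentages. Allow about three hours for your first session.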